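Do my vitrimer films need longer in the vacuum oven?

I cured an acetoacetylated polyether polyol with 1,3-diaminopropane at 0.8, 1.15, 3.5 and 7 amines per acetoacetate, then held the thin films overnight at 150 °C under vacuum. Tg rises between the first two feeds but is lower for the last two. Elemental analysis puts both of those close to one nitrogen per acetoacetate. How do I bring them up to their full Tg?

More oven time is unlikely to fix them. Recast at 1.0–1.2 amines per acetoacetate, or switch to a longer diamine if you need an excess.

At high feed, much of your diamine reacts only once. Long diamines recover from this because pendant amines exchange into crosslinks as the surplus evaporates, giving a Tg plateau. Yours can instead bite back on its own enamine to make a hexahydropyrimidine, a six-membered aminal. This seems to persist through stripping and bridges nothing, so your nitrogen figure can look perfect in a poorly connected network.

That explanation is likely but unproven, so check it. In the infrared, look for unconjugated ester at 1739 cm⁻¹ together with a band around 1238 cm⁻¹. If the 1714 cm⁻¹ ketone is there too, consider unreacted acetoacetate. Greater swelling or a lower rubbery modulus than your 1.15 film would support lost crosslinks.

To find your best feed, take small steps from 1 to 2.5, recording both Tg and its breadth, with a long diamine alongside for comparison.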